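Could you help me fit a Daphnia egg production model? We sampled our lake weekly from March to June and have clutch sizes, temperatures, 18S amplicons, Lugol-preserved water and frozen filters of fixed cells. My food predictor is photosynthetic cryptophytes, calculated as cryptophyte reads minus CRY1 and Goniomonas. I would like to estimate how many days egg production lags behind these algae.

Rebuild the predictor first. Cryptophytes lacking chloroplasts can be abundant and apparently hide under photosynthetic genus names, so your subtraction could leave false peaks that shift the lag.

Hybridize the filters with a general cryptophyte CARD-FISH probe, counterstain with DAPI and score chloroplast autofluorescence, confirming that known phototrophs still glow. Calculate plastidic cryptophytes divided by all eukaryotes, times eukaryotes per milliliter. Fit your lags to that series, or to plastidic biovolume from the Lugol samples.

Evidence for the hidden cells is narrow, so tally aplastidic cells too and check your own lake.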